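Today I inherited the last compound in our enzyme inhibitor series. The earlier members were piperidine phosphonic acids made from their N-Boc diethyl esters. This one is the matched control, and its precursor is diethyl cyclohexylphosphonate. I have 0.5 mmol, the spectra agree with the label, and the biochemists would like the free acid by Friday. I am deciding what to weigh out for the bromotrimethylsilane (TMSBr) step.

Most chemists would reach for TMSBr alone in a dry solvent, and here I agree with them. I would hesitate with the piperidines, because losing Boc exposes an amine to the ethyl bromide formed during ester cleavage. Room temperature and the absence of base do not reliably prevent N-ethylation, so those substrates warrant 3-mercaptopropyl silica plus triethylamine.

The control has a cyclohexane ring and contains no nitrogen. Ethyl bromide will still form, but it has no amine to attack and will leave with the volatiles. Adding silica and base would only cost me reagent and a desalting step.

I will therefore cool the ester in dry acetonitrile under nitrogen, drip in 2 mmol of TMSBr, and leave it at room temperature overnight. If phosphorus NMR of a quenched sample shows remaining ester, I will extend the reaction. Then I will strip the volatiles into a cold trap, give the residue an hour in aqueous methanol, and dry the acid. After the usual purity checks, it can go to the biochemists.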